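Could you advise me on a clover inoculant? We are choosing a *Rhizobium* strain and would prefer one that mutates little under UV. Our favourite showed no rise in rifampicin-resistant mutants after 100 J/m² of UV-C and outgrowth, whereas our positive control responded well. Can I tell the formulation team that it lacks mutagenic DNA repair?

Please test weaker exposures first. Your favourite may have died too extensively to leave mutants, while a hardier control coped. Sensitive strains can be highly mutable at a few J/m².

Split replicate cultures across 0, 2, 5, 10, 20 and 100 J/m², and check survival right away. Grow them out in the dark, then divide each median resistant fraction by the zero-dose median. Report "not detected" only if well-survived low doses are negative too. This advice rests on sparse *Pseudomonas* data, so move downward if your rhizobia still die heavily.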